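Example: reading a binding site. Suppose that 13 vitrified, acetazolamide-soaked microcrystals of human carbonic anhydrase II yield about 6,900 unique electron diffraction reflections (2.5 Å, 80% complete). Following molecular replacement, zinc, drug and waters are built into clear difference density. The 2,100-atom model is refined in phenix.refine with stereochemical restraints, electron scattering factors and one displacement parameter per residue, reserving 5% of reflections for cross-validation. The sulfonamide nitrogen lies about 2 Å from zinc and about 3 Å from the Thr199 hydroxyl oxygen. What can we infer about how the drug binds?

I first want to compare the information available with what is being fitted. The 2,100 atoms need 6,300 coordinates, and grouped displacement parameters add roughly 300 more. Reserving 5% leaves about 6,550 working reflections, so I have about one observation per parameter. That would be inadequate for free atoms, but stereochemical restraints supply thousands of additional relationships, and the drug is a small, fairly rigid molecule in clear difference density. This is a workable situation at 2.5 Å.

Next I ask whether coordinate error could change the meaning of the contacts. Allowing for incomplete data and multiple scattering, I would roughly estimate an uncertainty of 0.3 to 0.4 Å. A zinc–nitrogen bond is about 2 Å, whereas a nonbonded or water-mediated contact would be around 3.5 to 4 Å or more. The error would have to be several times my estimate to confuse those. The 3 Å contact is less sharply defined, but sits comfortably in the hydrogen-bonding range.

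Could I have the sulfonamide rotated, with an oxygen on zinc? The density alone won't distinguish nitrogen from oxygen at this resolution. Chemistry strongly favours the built orientation, though. Acetazolamide's sulfonamide has a pKa near 7, its deprotonated nitrogen is a good zinc ligand, and the remaining hydrogen can be donated to the Thr199 hydroxyl. That hydroxyl is set up as an acceptor because it donates its own hydrogen to Glu106.

I infer that acetazolamide binds in the usual sulfonamide manner, coordinating zinc directly through its nitrogen in place of the catalytic water or hydroxide, and very probably donating a hydrogen bond to Thr199. This explains inhibition by occupation of the catalytic position. The protonation state comes from chemical reasoning, and I wouldn't interpret distance differences of a tenth or two of an ångström, but the binding mode is well supported.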